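A soil chemist would naturally assume that rinsing a mineral fraction removes only the salt used to separate it. I've been reading that it removes organic carbon too, probably by dispersing particles and dissolving organic matter, so the cleaned fraction understates what the soil held.

Retinal flat mounts suffer a comparable loss. Dissection takes off some of the edge, where cells are sparse, leaving a lower total count but a higher average density. In both cases, preparation removes a particular part of the sample, and the remainder gets reported as the whole.

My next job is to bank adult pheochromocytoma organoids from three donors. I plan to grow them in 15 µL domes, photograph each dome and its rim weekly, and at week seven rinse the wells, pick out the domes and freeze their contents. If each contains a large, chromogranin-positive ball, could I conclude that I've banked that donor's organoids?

My rinse corresponds to the soil washings, and everything beyond the rim to the lost retinal edge. That margin may be far from sparse, though. Organoids in these cultures can emerge outside the matrix from about day 14, while an inner network contracts into a dense cluster of unknown role. I could freeze that cluster and discard the organoids, and chromogranin staining would be no reassurance, since clusters can contain positive cells while organoids can be negative.

So I'll scan whole wells weekly at 4×, feed gently by hand, and check the spent medium. At harvest I'll keep the medium, rinse the floor into a collection tube, and only then dissolve the dome. Dense clusters will get separate vials and stay out of the organoid count. Before freezing, I'll rescan each well and compare my recovery with the final count.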